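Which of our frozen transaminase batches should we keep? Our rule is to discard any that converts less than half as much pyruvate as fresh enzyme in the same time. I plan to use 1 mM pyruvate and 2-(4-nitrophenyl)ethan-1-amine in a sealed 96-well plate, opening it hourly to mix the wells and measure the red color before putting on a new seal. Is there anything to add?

Your cutoff needs concentrations, but that color is a precipitate, reportedly only semi-quantitative in suspension. Seal once with clear adhesive film and shake the plate upside down, which gathers the solid on the film as a transparent layer. Each hour, read it upright at 440 nm through that film, then flip it back. Swapping seals would discard the accumulated signal.

Run blanks and fully reacted 0.1–1.0 mM pyruvate standards alongside, since the response is close to linear there. Compare batches within that range before the fresh enzyme plateaus, and keep those reaching at least half its conversion.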